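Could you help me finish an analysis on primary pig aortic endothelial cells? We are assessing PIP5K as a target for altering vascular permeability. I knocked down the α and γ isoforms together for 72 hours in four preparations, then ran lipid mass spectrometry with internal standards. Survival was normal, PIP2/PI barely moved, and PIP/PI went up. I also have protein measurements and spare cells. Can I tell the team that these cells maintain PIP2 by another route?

A quick report of maintained PIP2 could dismiss a target that actually worked. Your ratio's fold change equals the fold change in PIP2 per cell divided by that in PI per cell. Losing 30% of both would leave it untouched, while constant PIP would seem about 40% higher. Prolonged α/γ depletion can reduce PI despite normal survival. Support for this is thin and may not extend to endothelium, so here is how to find out.

Start with your existing files. Divide PI by its own standard and nothing else, then compare identically seeded control and knockdown wells within each preparation. Use protein to help judge whether any decline simply reflects fewer cells. If the confidence interval excludes a shift that would change your decision, keep the ratios for their precision.

If PI has moved, express every lipid relative to its standard and to protein. The standard alone handles only recovery.

Next, find out what those values can resolve. For 80% power, each group needs roughly 16 × (CV/d)² replicates, with CV the coefficient of variation among controls and d the fractional change. Were your CV 20%, detecting a 20% loss would take about sixteen, and four would reliably reveal only a loss near 40%. A loading-control protein or another phospholipid may do no better. If precision falls short, tell the team the effect is undetermined.

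Then use your spare cells for a pan-PIP5K inhibitor dose series of about 30 minutes. Extend it into the micromolar range, since cells can need at least a thousandfold more than purified enzyme. Examine PI at every dose, especially where solubility becomes marginal. With PI steady, lower PIP2 and higher PIP would support a PIP5K contribution. Repeat with a second inhibitor, bearing in mind that similar compounds can share off-target activity.

Reserve compensation for when PIP2 abundance demonstrably holds. At that point, blot the remaining isoforms, including PIP5Kβ, for an increase.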